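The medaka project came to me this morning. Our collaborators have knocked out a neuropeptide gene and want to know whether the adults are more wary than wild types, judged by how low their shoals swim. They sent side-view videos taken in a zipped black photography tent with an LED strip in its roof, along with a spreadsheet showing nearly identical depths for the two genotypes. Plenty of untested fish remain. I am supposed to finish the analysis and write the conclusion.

The tent was zipped shut, so these fish never faced an open room during testing. In zebrafish, an enclosure can make a severely bottom-dwelling mutant look normal, while bringing out surface-dwelling in other lines. Wild types may hardly shift, which means healthy-looking controls cannot vouch for the tent. That knowledge rests on one gene family in one laboratory, and lighting or background may contribute. I don't know whether it extends to medaka, so I need to find out before writing a negative.

I'll ask for both genotypes to be filmed in two arrangements, with one clear tank and one water level. In the first, the tank stands uncovered on a table in the middle of the room. I'll borrow the zebrafish lighting of roughly 400 lux from the ceiling and a light panel 40 cm behind. In the second, black walls and a roof block every outside view, with constant overhead light of similar brightness.

We'll use new shoals of ten for each recording, allow five minutes of settling, and film side-on for ten minutes. A pilot in both arrangements will supply the variance for choosing shoal numbers. I won't drop either arrangement just because the wild types look the same in both.

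Each shoal is one replicate and yields its mean share of fish in the upper, middle and lower thirds. For each zone and arrangement I'll estimate D = knockout mean − wild-type mean, with an interval. The interaction, D(exposed) − D(enclosed), tells me whether the genotype effect depends on the surroundings.

As checks, I'll request observations of home tanks when covered and exposed, plus novel tank trials on single fish. Any effect needs a second allele and an endurance test to exclude weakness. If the knockouts gather at the surface, I'll describe that without calling them bold.

Only intervals excluding a meaningful effect in both settings would justify a negative. Today I can write only that no difference was apparent inside the tent.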